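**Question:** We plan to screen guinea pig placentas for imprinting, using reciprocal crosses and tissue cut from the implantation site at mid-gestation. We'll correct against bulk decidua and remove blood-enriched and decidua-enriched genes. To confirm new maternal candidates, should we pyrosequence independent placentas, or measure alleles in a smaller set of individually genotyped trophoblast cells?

**Best answer:** Your screen treats being in the same place as belonging to the same tissue. Where two populations intermingle, location alone can't separate them. Membrane simulators face that logical problem when free and lipid-bound ions occupy the same depth, and they have to count direct contacts.

Your intermingled populations are invasive trophoblast and the maternal cells touching it. That narrow maternal layer can follow the placenta into the tube while making up little of the decidual reference. In mice, this probably explains why some genes stay maternally biased after the overall ratio is corrected. For guinea pigs it's a suspicion, but strong bias in both crosses wouldn't dispel it, even after your filters. Pyrosequencing similar pieces would reproduce any such error.

Choose the genotyped cells. Verify fetal identity using paternal variants at other loci, then pool each candidate's allele counts across cells, separately for each cross. An imprinted gene should stay biased, whereas a biallelic one should approach 50:50. Meanwhile, report only maternal bias in the tissue.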